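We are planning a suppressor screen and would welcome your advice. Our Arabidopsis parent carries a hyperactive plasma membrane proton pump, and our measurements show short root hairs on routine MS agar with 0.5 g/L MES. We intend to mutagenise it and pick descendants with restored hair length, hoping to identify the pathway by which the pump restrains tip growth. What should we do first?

Short hairs like these can develop when a hyperactive pump acidifies lightly buffered agar, exposing the root to a pH that curtails hair growth. Your screen might therefore recover plants that merely release less acid or tolerate it better. Before mutagenising, grow parent and wild type on both 0.5 g/L and 10 mM MES at pH 5.7, and compare hairs at the same age across replicate plates. Stronger buffering can turn the ranking around. If the parent's defect disappears, rethink the screen, because the restraint probably comes through the medium.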